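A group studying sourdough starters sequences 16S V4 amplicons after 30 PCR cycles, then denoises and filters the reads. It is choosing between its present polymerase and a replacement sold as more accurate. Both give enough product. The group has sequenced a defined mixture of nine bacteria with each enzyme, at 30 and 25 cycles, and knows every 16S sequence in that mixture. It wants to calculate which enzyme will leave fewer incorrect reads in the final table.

Incorrect reads arise by two main routes. Bases are miscopied or misread, or an incomplete strand anneals to a related template and is extended into a chimera. Fidelity describes only the miscopying.

Let c be the chimeric fraction, s the fraction of chimeras caught, L the read length and e the per-base error after denoising. Missed chimeras contribute c(1 − s). When Le is small, other faulty reads contribute about (1 − c)Le. Filtering retains 1 − cs of the reads, so the incorrect share is

F ≈ [c(1 − s) + (1 − c)Le] / (1 − cs).

Denoising shrinks base errors roughly tenfold, leaving enzymes little room to differ in e. However, s falls well short of one, and c can differ tenfold or more without following fidelity. Thus c can decide the comparison and must be measured.

To obtain c, enumerate all two-parent chimeras of the references and take the fraction of reads at least three bases closer to one than to any reference. The share of these that the routine caller detects is s. The other reads, once denoised, give e. Prefer the enzyme and cycle number with the smallest F, remembering that real starters may give different values.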